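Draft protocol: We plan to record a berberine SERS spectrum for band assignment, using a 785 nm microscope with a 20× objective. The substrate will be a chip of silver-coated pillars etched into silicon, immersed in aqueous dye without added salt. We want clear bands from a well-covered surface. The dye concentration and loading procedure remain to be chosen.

Comments: The obvious choice is a generous dose, which can backfire when the dose also governs a formation step. Soaking gourd seeds in denser Agrobacterium, for instance, can give fewer gene-silenced seedlings, possibly by stressing them. With silver colloid, berberine controls which aggregates form, and 10 µM gives severalfold less signal than 1 µM.

That loss needs particles free to assemble in different ways. Your enhancing structures are fixed to silicon before the dye arrives, so it can neither aggregate nor disperse them. Load the surface in the ordinary way.

1. Record a blank from the chip in water.
2. Cover it with 10 µM berberine and let adsorption proceed until the signal is steady.
3. Collect spectra at several positions, average them and subtract the blank.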